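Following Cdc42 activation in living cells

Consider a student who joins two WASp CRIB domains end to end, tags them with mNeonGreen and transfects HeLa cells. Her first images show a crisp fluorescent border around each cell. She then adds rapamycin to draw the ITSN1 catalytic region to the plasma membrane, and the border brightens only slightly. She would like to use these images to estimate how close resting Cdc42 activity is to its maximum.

Compare the untreated cells with cells expressing free mNeonGreen before estimating anything. A strong border unique to the sensor is grounds for redesigning it. Two WASp CRIBs joined directly can settle on the plasma membrane without a stimulus, so the border cannot be assumed to represent active Cdc42, and it probably limits any further response. Switching to a weak promoter does not remove it. Repetition may strengthen weak phosphoinositide binding, although that explanation is untested and the effect itself is known only qualitatively, from one construct.

The student should move the fluorescent protein between the two domains, or attach just one domain to dimericTomato. Either change partly prevents the resting border and gives more relocation than an ordinary single-domain fusion. The dimer is the better starting point for response size.

She should then inspect the baseline again, keep expression low and record five minutes of stimulation. Cytosolic depletion is 100 × (1 − after/before), with background removed from both intensities. Even a working dimer leaves roughly two thirds of the cytosolic signal in place.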